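A preparation that removes or opens one part of a sample often takes weakly attached material too, leaving the impression that it never existed.

In yeast, RNA–DNA hybrids at a newly activated gene can escape detection in purified DNA, probably because they don't withstand extraction and digestion. Hybrids at a continuously active gene still appear, so the control gives false comfort.

In mitochondrial import assays, proteins are precipitated and unfolded to help them enter. Those with strong targeting signals can enter less well afterwards, probably because they have lost accompanying helper proteins. Both procedures seem to sacrifice a delicate association.

**Apply it**

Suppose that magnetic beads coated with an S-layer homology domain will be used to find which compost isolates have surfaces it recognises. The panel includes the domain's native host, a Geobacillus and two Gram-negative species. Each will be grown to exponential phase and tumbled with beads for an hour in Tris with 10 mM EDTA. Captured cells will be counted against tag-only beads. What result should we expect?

Capture depends on an outermost layer, and the buffer destabilises that layer. Firmly anchored attachment points should persist while looser ones disappear.

| Role | Hybrids | Import | Beads |
|---|---|---|---|
| Treatment | Extraction | Precipitation and urea | EDTA |
| Suspected loss | Unstable hybrids | Helpers | Lipopolysaccharide or S-layer ligands |
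| False reading | No hybrids | Weak targeting | No recognition |

Expect the host to be captured, but suspect that other true binders will be missed. EDTA can eliminate fluorescent labelling by such a domain in some species while sparing the host. Whether bead capture suffers too needs a direct check.

Give every isolate an EDTA-free trial, even the Gram-negatives that lack the textbook ligand. Split each washed culture into 50 mM Tris-HCl, pH 7.4, with and without 10 mM EDTA, keeping beads and timing equal. If EDTA is hiding a binder, its untreated portion should show capture above the tag-only background. Count that isolate as recognised, and list any negative tested only in EDTA as unresolved.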